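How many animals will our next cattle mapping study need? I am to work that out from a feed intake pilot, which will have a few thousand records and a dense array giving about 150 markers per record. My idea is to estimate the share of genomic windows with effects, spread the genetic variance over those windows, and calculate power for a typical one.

A rushed calculation could make each effect look tiny and demand far too many animals. At this density, common-variance fits to simulated cattle include nearly every window when a tenth are causal. Fitting noise is a likelier reason than signal leaking between neighbouring windows. Per-window variances leave the share near its start.

I will simulate known shares on our genotypes and fit a common variance from distant starts, using all markers and an evenly spaced dozen per record. If only the subset recovers them, I will try fixing its estimate in the dense run. Power calculations wait for that check.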